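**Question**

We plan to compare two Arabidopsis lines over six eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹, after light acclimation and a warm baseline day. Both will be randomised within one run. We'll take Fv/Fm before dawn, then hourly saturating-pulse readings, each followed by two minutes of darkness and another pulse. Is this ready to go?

**Best answer**

Many people would flag variation between runs, but your lines share one.

I looked harder at the repeated probing, because a measurement that acts on living tissue can create the symptoms it records. A live-cell actin stain, for instance, can deform the cells whose shape it is supposed to show. The equivalent in cold, brightly lit Arabidopsis is inhibition by the pulses, which would resemble extra chilling injury.

That problem is reported when readings come more often than hourly, and stress from darkness when it lasts beyond about two minutes. Your plan does neither. Hourly measurement has worked for this species, at this temperature and light, over about a week of eight-hour days, and your six days fit within that. Run it as written.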